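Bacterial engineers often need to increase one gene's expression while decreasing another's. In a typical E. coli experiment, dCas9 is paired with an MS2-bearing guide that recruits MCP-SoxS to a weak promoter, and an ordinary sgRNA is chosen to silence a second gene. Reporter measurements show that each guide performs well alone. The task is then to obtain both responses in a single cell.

Guides in one cell compete for dCas9, and ordinary sgRNAs appear to beat MS2-bearing ones. Simply combining them can therefore erase most activation, whether or not the sgRNA has a target. Build both guides on an identical MS2 scaffold instead. Aim the activator roughly 81 bases before the transcription start and the repressor downstream of the promoter, where it blocks transcription even with SoxS attached. The affinity difference is unmeasured, and some mixed designs work. Test your own by confirming repression and checking that induction of a guide with no binding site leaves activation intact.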